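A tendon researcher would naturally assume that fibrils with greater percentage stretch reach a longer final spacing. Yet methylglyoxal treatment shortens collagen's repeating spacing before pulling begins, so treated fibrils can seem more extensible while finishing level with controls.

RNA sequencing analysts likewise divide gene counts by total reads, trusting the two to rise in proportion. Many genes don't comply, and the leftover trends create false correlations. Both calculations rely on an untested assumption about their reference.

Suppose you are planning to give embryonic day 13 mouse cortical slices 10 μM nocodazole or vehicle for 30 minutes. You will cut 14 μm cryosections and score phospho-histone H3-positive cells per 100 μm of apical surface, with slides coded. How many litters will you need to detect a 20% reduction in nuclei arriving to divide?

Before calculating power, examine the reference. Apical length, like starting spacing or total reads, comes from the sample itself, and if treatment increases it, the ratio falls regardless of the count. Brief nocodazole can thin the wall and lengthen this surface 1.2–1.3-fold. That alone lowers density by about 20%, so extra litters could merely make a false migration defect significant. Labs' results vary, so check in a pilot.

1. Image slices before and after treatment, tracing the curved apical surface between the same landmarks along the sectioning direction.
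2. Divide the treated after/before length ratio by the vehicle ratio to obtain the expansion factor, s.
3. Multiply treated densities by s, and record raw density, s and corrected density.
4. Choose the number of litters from the variation in corrected density, including the uncertainty in s.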